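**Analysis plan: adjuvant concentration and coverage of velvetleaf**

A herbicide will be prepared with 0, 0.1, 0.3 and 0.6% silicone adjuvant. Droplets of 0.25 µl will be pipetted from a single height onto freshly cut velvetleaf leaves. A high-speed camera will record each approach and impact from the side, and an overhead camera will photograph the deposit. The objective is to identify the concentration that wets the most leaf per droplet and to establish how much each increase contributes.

**Primary outcome.** Formulations will be ranked by overhead wetted area, A, at one fixed time after settling, with the gain reported for each concentration step. The conventional spreading factor, β = D/D₀, will not decide the ranking. Pipetting can trap bubbles, particularly in stronger surfactant solutions, enlarging the imaged pre-impact diameter D₀ so that β falls while coverage rises. Replication cannot remove this bias.

**Normalisation.** Any dimensionless result will be √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3) = 0.782 mm.

**Diagnostics.** We will examine approach frames for bubbles and flag droplets whose excess over Dₗ is beyond the scatter of adjuvant-free controls. Their air fraction will be estimated as 1 − (Dₗ/D₀)³. Oversized droplets without visible bubbles will prompt a batch weighing. D₀, bubble frequency, A and β will be plotted against concentration.

**Sensitivity and scope.** The ranking will be repeated on bubble-free droplets, since bursting bubbles can widen deposits. Support for the bubble effect is limited and qualitative, so our images will establish whether it occurs here. No conclusions will be drawn about nozzle sprays, retention or weed control.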